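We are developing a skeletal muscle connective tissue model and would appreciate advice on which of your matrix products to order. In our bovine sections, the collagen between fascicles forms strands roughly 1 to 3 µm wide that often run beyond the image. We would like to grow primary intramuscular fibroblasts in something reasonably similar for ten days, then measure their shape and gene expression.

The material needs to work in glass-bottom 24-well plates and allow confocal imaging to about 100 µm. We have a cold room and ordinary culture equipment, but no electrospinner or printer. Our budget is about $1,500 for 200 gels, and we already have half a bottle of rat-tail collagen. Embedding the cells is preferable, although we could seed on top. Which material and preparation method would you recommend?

I'd use your rat-tail collagen and order PEG 8000, PEG 400 for controls, and more acid-extracted collagen as needed. Concentrated PEG 8000 crowds assembling collagen into long, thick, perimysium-like bundles. Larger PEG gives shorter, thinner fibers. Treat these amounts as a pilot:

1. Neutralize collagen on ice to pH 7.5 at 2.25 mg/mL, or try 3 to 4 mg/mL for denser gels. Add cells for about 100,000/mL final.
2. Mix 1:1 with sterile 40% w/v PEG 8000 in PBS, giving 20% final. Also try 15 and 25% final.
3. Set 250 µL per well at 37 °C for an hour.
4. Wash twice with PBS, add medium, and choose the condition closest to your sections by confocal reflectance.

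Two hundred gels need roughly 60 to 100 mg of collagen, which should be feasible on your budget, but get a single-lot quote.

Check viability at 24 hours, and seed on washed gels if your fibroblasts tolerate PEG poorly. If bundling proves inconsistent, set 2 mg/mL collagen with cells at 18 to 22 °C for an hour before warming, although strands are usually shorter and thinner.

Fibroblasts can pull gels loose within ten days, so precoat the glass with poly-L-lysine and glutaraldehyde, then rinse well. Check imaging at 100 µm in the pilot, and include fine-fibered gels with matched collagen and osmotically matched PEG 400 as your expression control. Bundled gels are also stiffer, which can itself change shape and expression.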